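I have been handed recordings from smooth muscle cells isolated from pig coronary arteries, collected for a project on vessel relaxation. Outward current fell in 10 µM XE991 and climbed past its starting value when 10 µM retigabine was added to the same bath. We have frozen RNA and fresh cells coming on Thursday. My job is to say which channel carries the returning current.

My first thought is a second potassium channel, but that assumes XE991 finished off Kv7. At this dose it removes most Kv7.4 current, which retigabine barely revives. Channels containing Kv7.5 keep about half, so anything more than a doubling would explain the overshoot.

I therefore need to know the subunits. I will run quantitative PCR on the RNA and support it with staining, without ranking different antibodies by brightness.

On Thursday I will measure Kv7 current at one voltage in vehicle (Iv), XE991 (Ix), and both drugs (Ir). Recovery is (Ir − Ix)/(Iv − Ix), with one meaning full rescue. Cells transfected with Kv7.4 will be my sensitive comparison.

Then I will raise the blocker concentration. If the returning current shrinks as block deepens, Kv7 is the likely carrier. If it survives verified, nearly complete block, I will look elsewhere.

Reports differ between labs, and this explanation rests on transfected channels, so it needs testing in these pig cells. Even a positive answer would leave room for additional targets.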